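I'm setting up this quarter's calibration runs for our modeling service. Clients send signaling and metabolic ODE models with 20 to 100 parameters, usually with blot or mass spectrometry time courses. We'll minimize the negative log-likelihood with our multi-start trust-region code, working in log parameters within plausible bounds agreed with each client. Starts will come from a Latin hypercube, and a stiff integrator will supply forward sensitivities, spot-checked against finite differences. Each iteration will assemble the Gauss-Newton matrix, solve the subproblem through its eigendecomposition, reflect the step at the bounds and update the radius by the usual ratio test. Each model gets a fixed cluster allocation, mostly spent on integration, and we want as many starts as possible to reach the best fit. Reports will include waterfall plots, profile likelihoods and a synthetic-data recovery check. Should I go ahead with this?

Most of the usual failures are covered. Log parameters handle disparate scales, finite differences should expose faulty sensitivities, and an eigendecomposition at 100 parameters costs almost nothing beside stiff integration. A cheap step can still be a poor one, however, so I would ask how far the matrix deserves to be trusted in every direction. With weakly constrained parameters, its smallest eigenvalues may say little about the true curvature. An exact solution uses them all, and mediocre predictions could leave a start crawling at an unchanged radius.

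You could not predict the net effect from this description. A small body of experimental evidence suggests that minimizing over just the plane of the gradient and the Gauss-Newton step usually gets more starts to the best fit for the same integration effort. The cause is uncertain and results vary among labs, so treat that as a default to verify.

Make this subspace solver your default and keep the rest of the pipeline. Spend a small part of the first allocations running both solvers from the same Latin hypercube points. Record how many reach the best pooled fit and how many gradient evaluations they consume, and return to full-space steps only where they clearly do better.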